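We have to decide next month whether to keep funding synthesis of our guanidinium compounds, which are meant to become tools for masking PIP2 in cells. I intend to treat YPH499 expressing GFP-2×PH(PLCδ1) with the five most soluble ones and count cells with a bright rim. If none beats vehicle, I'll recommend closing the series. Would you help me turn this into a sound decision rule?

Make closure depend on a test in cells with reduced PIP2. Your present rule would eliminate neomycin: in your strain, rims survive five hours at 5 mg/mL, whereas partly depleted cells lose labeling under identical treatment.

The reason is unsettled. Perhaps the probe wins the competition for PIP2 until the lipid becomes scarce, but that hasn't been established in yeast. Perhaps little drug normally gets to the lipid, and depletion makes cells more permeable or easier to damage. You should add depleted cells under either explanation. The uncertainty limits what you can claim from a hit, and your chemistry may not share neomycin's behavior.

Build reporter strains with galactose-driven myristoylated p110α and its kinase-dead equivalent. After growth in raffinose, give each 2% galactose plus vehicle, a compound, or 5 mg/mL neomycin. Five hours later, stain with propidium iodide and determine the rimmed percentage before and after removing dead cells. Measure every effect from that strain's vehicle baseline, which the active enzyme will already have lowered.

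Compounds that work in living kinase-dead cells can proceed without sensitization. Those that work only with active kinase should stay in that assay. Suspect lysis if excluding dead cells erases the effect, and remember that persistence doesn't separate binding from membrane disturbance. If neomycin fails too, troubleshoot induction and lysis, then repeat.

Next, spot cells on galactose plates with your hits. Benchmark against 2 mg/mL neomycin for soluble p110α versus kinase-dead, and 5 mg/mL for PLC1 overexpression versus empty vector. Neomycin hits the first of each pair harder. Keep the medium identical, since it is more toxic on galactose than glucose. Add 5 µg/mL calcofluor white and 10 µg/mL Congo red plates, respectively, to control for wall stress.

Close the series on this evidence only if neomycin works, your compounds don't, and they leave induction intact. If live cells respond, fund binding and lipid assays next.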